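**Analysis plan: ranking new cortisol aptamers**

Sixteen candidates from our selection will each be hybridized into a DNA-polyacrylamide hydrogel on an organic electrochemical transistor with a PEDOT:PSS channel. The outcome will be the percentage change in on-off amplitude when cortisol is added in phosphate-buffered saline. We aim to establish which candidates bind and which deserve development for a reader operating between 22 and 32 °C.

No candidate will be rejected on a reading at one temperature. Two cortisol sequences are known to reverse their response on this platform with warming. One of them is also silent at 25 to 30 °C despite binding in solution, so a room-temperature screen could lose real binders.

1. Each candidate will be measured at about 21, 25 and 35 °C, and at 22 and 32 °C, with one near-saturating dose well above its solution dissociation constant.
2. The outcome will be 100 × (dosed amplitude − baseline)/baseline. Signs will be retained, and temperatures will never be pooled.
3. Results will count if they repeat while vehicle-only and nonspecific DNA controls stay flat. A reversing control will indicate an artifact.
4. Only signs will be compared across device batches.
5. Silent cases will undergo isothermal titration calorimetry at the silent temperature. A curve clearly distinct from the dilution control will establish binding by the free aptamer.

Although selecting for constant sign is not yet a proven design strategy, we will first advance candidates that keep one polarity from 22 to 32 °C.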